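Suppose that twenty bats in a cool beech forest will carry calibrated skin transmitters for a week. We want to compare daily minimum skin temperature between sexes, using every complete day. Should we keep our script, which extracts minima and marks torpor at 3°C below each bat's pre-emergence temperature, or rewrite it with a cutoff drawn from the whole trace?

The script judges each animal against one of its own readings. When such a reference moves with the state being detected, part of the change disappears. That may well happen here, since bats at cool sites can have cold skin even at emergence, which lowers the cutoff and hides torpor.

To mislead us, however, the cutoff must enter the result. A day's lowest reading stays the same wherever the line is drawn, and no day is selected by its torpor score.

Keep the script. Extract the minimum from every complete day and compare the sexes, treating days as repeated measurements of each bat. This question needs no new cutoff.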